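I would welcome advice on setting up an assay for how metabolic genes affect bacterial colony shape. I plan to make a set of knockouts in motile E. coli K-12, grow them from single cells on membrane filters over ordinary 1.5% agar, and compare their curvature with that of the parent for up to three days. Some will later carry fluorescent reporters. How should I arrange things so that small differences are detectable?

Most people would start with their wild type, reasoning that flagella can't matter on agar too hard for swimming. That reasoning fails for at least one motile K-12 strain. Its single cells grow into visibly asymmetric colonies on filters within 24 hours, and such irregularity can mask the differences you are after. With the flagellin gene deleted, the same strain makes highly symmetric colonies. Plan on a ΔfliC parent.

1. Make sure flagella are outside your question. The deletion removes motility and one component of the colony matrix. If you wanted to study flagella, you would keep them and accept uneven shapes, but your interest is metabolism.

2. Grow the starter in M9, holding it in exponential phase below OD600 0.6.

3. Dilute enough to obtain separate colonies and filter a small aliquot onto a 5 mm PVDF disc with 0.45 µm pores. Look under a microscope to be sure that you have isolated single cells.

4. Set the disc on 8 mL of M9 containing 5 g/L glucose and 1.5% agar in a 35 mm dish, and incubate at 37 °C. Grown this way, the ΔfliC strain I mentioned remains reproducible through 72 hours, well enough to expose curvature differences between parent and metabolic mutants.

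5. Before making the collection, see how your own stock behaves, since the gain may not carry over even to another K-12 line. Grow about 20 motile colonies on your membrane and medium, and compare roundness and size at 24 hours and at your final imaging age. If they are round and uniform, you can spare yourself the deletion.

6. If they are irregular, grow a matched ΔfliC strain in parallel. Provided it is rounder and varies less, make it your control and construct every knockout and reporter from it.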